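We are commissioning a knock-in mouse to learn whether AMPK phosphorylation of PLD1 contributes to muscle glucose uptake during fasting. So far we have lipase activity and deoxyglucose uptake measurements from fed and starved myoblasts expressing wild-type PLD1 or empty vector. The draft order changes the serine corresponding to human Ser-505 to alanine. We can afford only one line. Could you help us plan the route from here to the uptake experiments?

Settle the allele first, because every uptake result will depend on it. Alanine at Ser-505 reportedly removes basal lipase activity. Your mouse could therefore lack PLD1 activity altogether, and you would wrongly attribute the consequences to phosphorylation. Glutamine removes the site while retaining resting activity, so plan on the equivalent of S505Q.

Support for this choice is narrow, so check it in the mouse protein before paying. As at any untested site, make both substitutions and judge them by activity, regardless of which looks more like serine. In fed myoblasts at equal expression, calculate (mutant − vector)/(wild type − vector). If native PLD1 dominates, silence it and use resistant constructs. Select a residue giving about one within replicate variation before viewing starvation responses. If neither does, hold the order.

Next, test whether starvation still raises the mutant's lipase activity, confirming that AMPK activates and PLD1 phosphorylation falls. Measure absolute uptake alongside wild type and catalytically inactive PLD1, which shows what complete loss looks like. Commission the line once your mutant resembles wild type at rest.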